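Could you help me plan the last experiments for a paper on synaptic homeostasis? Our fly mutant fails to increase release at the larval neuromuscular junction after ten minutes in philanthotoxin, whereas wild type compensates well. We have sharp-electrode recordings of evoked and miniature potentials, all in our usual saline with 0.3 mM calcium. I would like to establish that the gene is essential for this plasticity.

The natural first move is to add a second allele and a rescue in the same saline. Those tie the phenotype to the gene, but cannot reveal whether it exists only in low calcium. A synapse that shows no potentiation at 0.3 mM may compensate at physiological levels.

Put your effort into recording at 1.5 mM first. Include mutant and wild type, each treated and untreated, at your present magnesium concentration. Use two-electrode voltage clamp, because large potentials sum nonlinearly and can conceal deficits. Calculate quantal content as mean evoked amplitude over mean miniature amplitude, and compare each treated group with its own untreated group.

Next, apply toxin at 0.3 mM, change to 1.5 mM and record at once. Induction takes only seconds to minutes, so any delay weakens this test. Full compensation suggests that the response was induced in low calcium but could not be expressed there.

If the mutant fails throughout while wild type compensates, call the gene required across that range, leaving the failing stage open.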